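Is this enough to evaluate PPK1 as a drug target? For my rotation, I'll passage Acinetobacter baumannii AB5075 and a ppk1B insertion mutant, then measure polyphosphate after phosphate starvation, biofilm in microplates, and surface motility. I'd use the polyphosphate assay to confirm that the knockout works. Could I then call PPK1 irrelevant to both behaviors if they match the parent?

No, you also need a ppk1A mutant. In passaged AB5075, disrupting ppk1B lowers starvation polyphosphate but spares biofilm and motility. The ppk1A mutant shows no clear drop in that polyphosphate, yet both behaviors decline. Results vary between labs, so test this with your own stocks.

1. Search the genome by protein similarity for paralogs, and list other enzymes that make polyphosphate.
2. Get a mutant of each paralog. Keep it even if its polyphosphate is normal, as this is the candidate most easily missed.
3. Match each mutant to its parent for phase variant and passage history. Use translucent cells in no-salt LB for biofilm and opaque cells on 0.3% agarose for motility, passaged at least 2–3 times. These conditions work, though they aren't shown to be better than others.
4. Measure both behaviors and growth, with blanks, in fresh and passaged cultures. Measure polyphosphate under those conditions and after phosphate starvation. If fresh and passaged results disagree, limit your conclusions to matching cultures.
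5. Treat the parent and each mutant with 100 micromolar gallein or DMSO. That dose lowers motility and polyphosphate in AB5075 without slowing growth.

As for why, the likely explanation is that PPK1A controls both behaviors. Gallein reduces them to ppk1A-mutant levels and adds nothing in that mutant. This falls short of proof, because gallein also inhibits PPK2 and the assays may already be at their floor. The insertion could also affect neighboring genes, or passage could select another change. You need both mutants whichever explanation is right, but try complementation first, or an independent in-frame deletion, before naming PPK1A as the target.

If either mutant loses a behavior while growing normally, keep PPK1 as a candidate. If neither does, test the double mutant, and reject the family only for behaviors that survive losing both copies.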